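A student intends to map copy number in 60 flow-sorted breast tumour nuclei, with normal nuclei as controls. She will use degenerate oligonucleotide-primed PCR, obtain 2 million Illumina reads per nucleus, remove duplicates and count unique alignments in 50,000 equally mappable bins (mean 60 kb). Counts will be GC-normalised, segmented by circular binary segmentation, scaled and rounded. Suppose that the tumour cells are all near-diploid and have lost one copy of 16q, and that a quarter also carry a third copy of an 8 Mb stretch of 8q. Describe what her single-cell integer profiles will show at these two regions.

Let's put the read budget on the board. Two million reads over 50,000 bins gives 40 per bin, or roughly 20–30 after alignment and duplicate removal. We'll take 25 for two copies. The 8 Mb gain spans about 130 bins and raises them to around 38 reads. The long arm of chromosome 16 spans roughly 700 bins, which fall to around 13.

Could we run out of distinct molecules? This amplification recovers only a small part of each genome, so extra reads eventually become duplicates. Even if we retained only half a million, we would have about 1,300 reads across a normal 8 Mb stretch and expect 650 more with the gain, against counting noise of roughly 40.

Uneven amplification is the larger source of noise. Suppose, pessimistically, that it scatters each bin by one whole copy. Averaging 130 bins reduces that to about 0.09 copies, or about 0.2 if neighbouring bins are correlated in groups of five. A one-copy step still stands out. Scaling is also well anchored, because most of the genome is at two copies, and the minority gain isn't diluted, because we measure each nucleus separately.

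So we expect 16q at copy number one in essentially every successfully amplified tumour nucleus. About 15 of the 60 will also show an 8 Mb segment of 8q at three copies, with boundaries uncertain by a few bins, while the other 45 or so stay at two there. The normal controls will read two at both regions.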